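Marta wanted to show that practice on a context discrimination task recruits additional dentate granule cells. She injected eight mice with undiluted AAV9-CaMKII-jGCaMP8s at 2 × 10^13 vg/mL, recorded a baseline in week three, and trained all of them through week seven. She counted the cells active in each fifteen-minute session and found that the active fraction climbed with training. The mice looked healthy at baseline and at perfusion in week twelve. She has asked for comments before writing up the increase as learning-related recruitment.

The increase cannot yet be credited to learning. Strong expression of a slow indicator such as jGCaMP8s makes granule cells more excitable and can cause generalized seizures, typically six to eight weeks after injection. Her training ends inside that window. The seizures mostly subside later, so healthy mice at weeks three and twelve settle nothing.

Marta should first search the population fluorescence for huge events that build slowly, rise rapidly, hold a long plateau and decline. She should report affected mice and analyze them separately, remembering that fifteen-minute sessions can easily miss seizures.

The claim needs a new cohort with GCaMP6f, even though she will lose some small events. She should pilot dilutions with the implant for the whole experimental period and use the lowest dose that gives usable signals. Pilot mice and GFP controls need 24–48 hours of EEG, EMG and video weekly, because the evidence is limited and GCaMP6f is not proven harmless. Recruitment becomes convincing if trained mice exceed untrained mice imaged at the same time after injection.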